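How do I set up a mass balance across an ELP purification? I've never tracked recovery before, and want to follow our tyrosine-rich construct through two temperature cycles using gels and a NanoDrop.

Record the volume and keep a sample of every fraction, including those you normally discard. Concentration times volume gives the mass, and at each spin the supernatant and pellet should add up to what went in. Use gels for the crude fractions, where nucleic acids and host proteins swamp A280, and the NanoDrop once the ELP is clean.

1. Make a spreadsheet with columns for fraction, spin time and temperature, volume, dilution, concentration, ELP mass, step recovery and overall recovery. Weighing tubes empty and full gives easy volumes, though salty fractions need a density correction.
2. Save 50 µl each of whole lysate, clarified lysate and resuspended debris. For each cycle, sample the hot supernatant, redissolved hot pellet, cold supernatant and cold pellet. Resuspend pellets in known volumes, and mix and sample while cold, because coacervate settles.
3. Measure the final product at A280 against matching buffer. Calculate the molar extinction coefficient as 1,490 per tyrosine plus 5,500 per tryptophan. Absorbance normalised to 1 cm, divided by this and multiplied by molecular weight, gives mg/ml. An A260/A280 around 0.6 or below suggests little nucleic acid.
4. Load the same proportion of each fraction on a gel, alongside about 0.5, 1, 2 and 4 µg of your purified ELP as standards. Dilute any samples outside that range, and desalt the salty ones so they run straight.
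5. Quantify the bands in ImageJ and scale up to the full volumes. ELPs can stain poorly with Coomassie, so try copper or zinc negative staining if bands are faint.
6. Call clarified lysate 100%, and report loss to debris separately. Accounting for 80 to 120% at each step is reasonable with gels.

ELP in the hot supernatant calls for more salt or a warmer spin, while ELP in the cold pellet usually needs longer in more cold buffer. Tyrosine lowers the transition temperature, so your construct may start aggregating near 4°C even while looking clear. Most can still stay in the supernatant, but longer spins may pellet more. If cold losses persist, compare aliquots spun for 2 to 30 minutes and use the shortest spin that clears contaminants. Dilute any sample that clouds on the pedestal, and keep every fraction until the numbers add up.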